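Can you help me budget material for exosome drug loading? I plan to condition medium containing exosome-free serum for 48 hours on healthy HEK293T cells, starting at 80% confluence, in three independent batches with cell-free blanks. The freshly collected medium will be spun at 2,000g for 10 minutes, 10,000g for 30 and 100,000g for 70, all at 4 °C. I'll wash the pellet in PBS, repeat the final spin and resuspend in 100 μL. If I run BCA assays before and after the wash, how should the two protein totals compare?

Let's start with what is in the flask. We have a little vesicle protein, some secreted protein and a great deal of serum protein, since removing serum exosomes leaves most of the albumin behind. At 10% serum, that is roughly 3–5 mg/mL. The first two spins remove cells, debris and larger vesicles. The 100,000g spin then collects small vesicles and aggregates, along with a film of medium. Just 20 μL of that medium would carry roughly 60–100 μg of protein, which BCA counts along with everything else.

Now we wash. Most soluble protein leaves in the supernatant, and we also lose vesicles that fail to pellet again, stick to the tube or resist resuspension. Aggregates and some lipoproteins stay with us. Nothing adds protein, so the total should fall.

Could we be counting cell fragments, such as endoplasmic reticulum, as exosomes? Small fragments would pellet both times, but it would take substantial cell death for them to dominate. With healthy cells, fresh medium and two clearing spins before any freezing, they should be a minor contribution, and they wouldn't reverse the direction. The cultures will be dense by 48 hours, so viability at harvest and a calnexin blot are reasonable checks. Our cell-free blanks estimate the serum background, although they cannot reveal cell debris.

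So we should expect clearly less protein after the wash, plausibly half to a tenth of the first total as a rough estimate, depending mostly on how well we drained the first pellet. The blanks should fall steeply too. We compare concentration multiplied by resuspension volume, allowing for the aliquots removed, and read the drop as contaminant removal plus some vesicle loss. For drug loading, we budget from the washed, blank-subtracted yield of the lowest batch, reserving part of the 100 μL for BCA and particle counting.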